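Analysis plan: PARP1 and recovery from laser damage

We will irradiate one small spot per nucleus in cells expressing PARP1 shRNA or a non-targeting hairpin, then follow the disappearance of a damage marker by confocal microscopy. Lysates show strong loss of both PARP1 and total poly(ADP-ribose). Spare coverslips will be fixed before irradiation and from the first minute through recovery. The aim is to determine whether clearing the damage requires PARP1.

Because residual PARP1 could concentrate at one spot despite nearly blank blots, we will stain for PARP1 and poly(ADP-ribose) there at every time, using matched laser doses and imaging settings. Residual occupancy will be background-subtracted spot intensity in knockdown cells divided by that in controls, calculated only when controls clearly exceed background.

Normal clearance will support dispensability only if both local signals stay near background throughout. Reduced or delayed accumulation will be reported as leaving the requirement unresolved, and will prompt a knockout experiment with the same staining.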